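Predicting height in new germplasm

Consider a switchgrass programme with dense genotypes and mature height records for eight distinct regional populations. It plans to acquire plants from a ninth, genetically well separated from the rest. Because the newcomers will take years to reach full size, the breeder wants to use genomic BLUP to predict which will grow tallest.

The appropriate starting model is y = 1μ + g + e. Here y contains heights adjusted for design effects, μ is the sole fixed effect, and e is residual error. The genetic values g have covariance proportional to a relationship matrix spanning all nine populations. Genetic differences between population means should remain in y.

Adding fixed structure terms seems prudent, but it can disturb the order of plants inside the ninth population. A population factor ordinarily lowers their prediction-phenotype correlation by about 0.05, and sometimes by 0.2. Principal components usually have little effect, with occasional losses reaching 0.4. Omitting both costs no more than about 0.02 in such switchgrass. Random cross-validation obscures the contrast because it tests populations that the model already knows.

Laboratories have not all reached the same result. The breeder should therefore exclude each recorded population in turn, compare the three models on its plants, and inspect both average and worst losses. In the absence of a consistent advantage for structure terms, the newcomers should be ranked on g from the model above.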